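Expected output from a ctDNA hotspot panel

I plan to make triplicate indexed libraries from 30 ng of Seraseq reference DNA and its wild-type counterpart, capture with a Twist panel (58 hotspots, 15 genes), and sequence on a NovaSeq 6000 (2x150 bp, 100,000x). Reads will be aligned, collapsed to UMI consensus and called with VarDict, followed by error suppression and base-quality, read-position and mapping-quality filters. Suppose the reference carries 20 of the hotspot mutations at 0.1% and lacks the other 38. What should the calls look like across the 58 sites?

Thirty nanograms contains about 9,000 haploid genomes, or nine mutant copies per site at 0.1%. Assuming roughly 40–60% recovery, 100,000x sequencing will collapse to around 3,500–5,500 molecules per site, about four or five of them mutant.

Could surviving errors match that? Raw error rates are near 0.1%, but UMI consensus removes most sequencing and later PCR errors, and suppression and filtering remove much of the recurrent damage and misalignment. An error must also produce the exact hotspot allele. At a rough residual rate of one to a few per 100,000, that means about 0.05–0.2 false molecules per site, well below the true signal.

Each replicate should therefore call most or all of the 20 mutations, generally at around 0.04–0.2%, with a few sampling dropouts that differ between replicates. The other 38 sites, and all 58 in the wild-type DNA, should be essentially free of calls.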